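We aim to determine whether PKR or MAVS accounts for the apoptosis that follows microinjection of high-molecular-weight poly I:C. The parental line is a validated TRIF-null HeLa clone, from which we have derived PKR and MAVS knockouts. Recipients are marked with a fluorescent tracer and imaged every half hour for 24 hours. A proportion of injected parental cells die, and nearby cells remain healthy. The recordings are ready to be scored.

Every line in this experiment lacks TRIF, the adaptor that TLR3 requires for signalling. In ordinary HeLa cells, injected long dsRNA can engage that endosomal pathway, which turns deadly when PKR lowers cFLIP. Protection by PKR deletion then cannot show that PKR acts alone. Here the pathway is already disconnected, so a direct comparison of the cytosolic candidates is appropriate, without acidification blockers or paired stimuli.

We will score tracer-positive cells blind to genotype, excluding those that rupture immediately on injection. For each remaining cell, we will record the onset of apoptosis and censor the track if it leaves the field. Survival curves for each knockout will be compared with the parental curve, with the injection session treated as the unit of replication. Buffer injections will establish how much death the procedure itself causes.

If a deletion reduces death towards that baseline, and restoring the gene reverses the protection, we will conclude that the killing depends on that protein. The report will state that this conclusion applies to the TRIF-null background.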